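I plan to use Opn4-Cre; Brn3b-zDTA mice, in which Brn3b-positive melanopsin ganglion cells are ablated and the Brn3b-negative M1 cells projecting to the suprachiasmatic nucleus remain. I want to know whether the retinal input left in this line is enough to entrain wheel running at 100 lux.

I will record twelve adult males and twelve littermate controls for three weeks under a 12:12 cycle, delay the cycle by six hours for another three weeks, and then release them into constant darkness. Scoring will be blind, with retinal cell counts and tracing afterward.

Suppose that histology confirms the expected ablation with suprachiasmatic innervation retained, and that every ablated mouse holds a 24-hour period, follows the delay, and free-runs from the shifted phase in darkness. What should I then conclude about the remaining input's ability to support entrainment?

A 24-hour rhythm under the light cycle would be weak evidence alone, since light can suppress running without setting the clock. The release into darkness settles that. If the clock had been drifting beneath a masked rhythm, activity should reappear at phases determined by each animal's own period. Twelve mice all starting from the delayed phase means the oscillator itself moved. A natural period close to 24 hours can't explain it either, because that would not follow a six-hour delay, and three weeks is ample for transients to pass.

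Incomplete ablation would be the next worry, but the counts and tracing are assumed to confirm the expected loss. These are adults with a genetic lesion, so the surviving circuit may have adapted. That would matter for a claim about what these cells do in a normal mouse, but my question is about what remains in this line.

The 100 lux deserves a thought, because cage illuminance only stands for a comparable retinal dose when pupils behave alike. These mice lose much of the projection to the olivary pretectal nucleus, so I expect weaker constriction and possibly more light on the retina than in littermates. That would undermine a claim of equal sensitivity. It doesn't affect whether they entrain in a cage lit at 100 lux.

The remaining input also includes more than melanopsin signaling. Rods and cones can still drive the surviving M1 cells, and conventional ganglion cells are present. The Brn3b-negative M1 cells are much the likeliest route, given their retained projection to the suprachiasmatic nucleus, but I don't need to assign the response to one photopigment to answer what I asked.

None of this leaves a credible alternative to entrainment, and I would be very confident in the straightforward reading. I should conclude that the retinal input remaining in adult males of this line is sufficient to entrain wheel running to a 12:12 cycle at 100 lux and to re-entrain it after a six-hour delay. The ablated cells are not required under those conditions, and the experiment can go ahead as planned.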